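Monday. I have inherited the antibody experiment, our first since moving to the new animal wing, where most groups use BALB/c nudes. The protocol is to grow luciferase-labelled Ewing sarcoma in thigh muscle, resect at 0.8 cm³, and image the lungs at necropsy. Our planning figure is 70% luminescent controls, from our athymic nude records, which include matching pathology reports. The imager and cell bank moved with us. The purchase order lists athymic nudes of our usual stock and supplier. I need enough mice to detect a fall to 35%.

I should keep ex vivo luminescence as the endpoint and plan for 31 evaluable mice per arm.

I did pause over the neighbors' BALB/c nudes. Putting our cells into a different strain could shrink the lung deposits below the camera's threshold without evidently changing how many mice have them. The glowing fraction is incidence times sensitivity, so it could collapse to nearly nothing, and I would have to score and power on histology. The evidence for that is slim and other labs' experience is mixed, so anyone switching should check images against sections in about ten untreated mice.

But our order is for the same athymic stock. The cells and instrument are also unchanged, and pathology already backs the imaging in this host. What the neighbors use gives me no reason to discount our figure.

First comes the arithmetic for 80% power at two-sided 5% significance:

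n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

My control fraction a is 0.70, my treated fraction b is 0.35, and their mean m is 0.525. That comes to about 3.76 divided by 0.1225, which rounds up to 31. Allowing for 10% losses, I will request 35 per arm.

Second, I will run the imager's routine calibration, as I would after moving any instrument.

Third, I will randomize to antibody or isotype control, resect at 0.8 cm³, and keep our established follow-up. I will log days to surgery as always.

Fourth, I will image coded lungs with our standard luciferin timing, exposure and threshold, and then archive the tissue in the normal way.

Finally, I will compare the positive fractions by chi-squared test and give the difference with a 95% confidence interval. There is no need to spend animals on a new pilot, so the order can go in this week.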